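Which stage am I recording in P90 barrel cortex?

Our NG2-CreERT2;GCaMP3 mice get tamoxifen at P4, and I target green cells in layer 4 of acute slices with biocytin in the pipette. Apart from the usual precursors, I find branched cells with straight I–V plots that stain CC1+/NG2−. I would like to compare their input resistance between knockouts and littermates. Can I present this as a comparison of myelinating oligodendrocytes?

Not on that evidence. They are probably still differentiating and negative for myelin basic protein (MBP), even at P90. That profile appears before myelination, and GCaMP3 gets fainter as cells mature, so aiming at green somata tends to exclude the myelinating ones.

Report both genotypes as "differentiating (putatively premyelinating)" and explain how you targeted them. Stain for MBP, and upgrade a cell only if single confocal planes show its fill continuing into positive sheaths. Support for the fading is only descriptive, so check whether anti-GFP uncovers additional, myelinating cells in your cortex.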